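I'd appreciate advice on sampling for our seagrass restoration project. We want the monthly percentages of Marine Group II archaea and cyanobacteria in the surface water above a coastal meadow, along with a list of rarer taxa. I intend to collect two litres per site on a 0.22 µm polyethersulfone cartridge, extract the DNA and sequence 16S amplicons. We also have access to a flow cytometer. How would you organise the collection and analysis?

Collect a second fraction by running each cartridge's outflow onto a 0.1 µm filter, and sequence both. About a tenth of the heterotrophic prokaryotes will pass your cartridge. They tend to be small, and are proportionally richer in Marine Group II, Pelagibacterales and Actinomarina, whereas cyanobacteria mostly stay behind. The cartridge alone would identify the common taxa, but it would understate the archaeal share you want.

Before the second filtration, take some fresh outflow for counting. Stain it, whole water and a cell-free blank, and run them at matching settings that detect small, dim cells. After blank subtraction, divide outflow by whole water to get f, including cyanobacteria in both counts since you sequence them too. Measure this for each batch with your own cartridge and volume, as passage differs among membranes. If counts fail, use 0.12 as an approximation.

Pooling the libraries equally would give the minority fraction far too much weight. Report each taxon as (1 − f) × its cartridge proportion + f × its proportion on the finer filter.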